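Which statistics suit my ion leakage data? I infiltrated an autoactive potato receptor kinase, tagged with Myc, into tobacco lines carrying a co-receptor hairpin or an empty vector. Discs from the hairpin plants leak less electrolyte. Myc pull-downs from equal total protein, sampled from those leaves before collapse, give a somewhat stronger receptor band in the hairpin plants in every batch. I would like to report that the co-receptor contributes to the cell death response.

Accepted answer: The stronger Myc band in your hairpin plants is the useful detail. Those leaves respond less while holding more receptor, so a shortage of receptor cannot explain the reduced leakage.

Trouble arises when silencing a partner pulls the receptor down with it, as happens to SOBIR1 when BAK1/SERK3 is silenced. One then has to turn to dominant-negative partners and phosphorylation per unit of receptor to separate activity from supply. Your abundance change runs the other way, so the ordinary knockdown comparison answers your question.

Express each sample's conductivity as a fraction of its total conductivity after boiling. Average the samples from each plant, since the plant is your replicate. Fit a model with construct as a fixed effect and batch as a block, accounting for independent lines if you have several, and give the estimated difference and its interval.

Show the pull-downs alongside, and confirm as usual which related genes the hairpin silences. You can then report that the co-receptor contributes to the response, although this does not show that it phosphorylates the receptor directly.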